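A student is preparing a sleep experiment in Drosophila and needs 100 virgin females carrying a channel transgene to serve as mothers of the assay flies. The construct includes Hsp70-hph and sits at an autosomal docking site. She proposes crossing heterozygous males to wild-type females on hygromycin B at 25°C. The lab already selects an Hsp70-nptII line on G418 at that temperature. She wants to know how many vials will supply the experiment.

**Question 1. Can she simply take a quarter of the normal yield as her number of carrier females?**

No, because that assumes the carriers survive. Leaky Hsp70 expression can be enough for G418 resistance while being too weak for hygromycin resistance, so the other line offers no assurance. A dose that removes non-carriers could kill her carriers too, and a weaker one could let non-carriers through. She should plan to induce hph with heat.

**Question 2. How should she establish working conditions?**

She dries 8 mL of food per vial overnight, pokes about 20 holes three-quarters deep, and lets 160 µL of 50-fold aqueous drug soak in for 48 hours. Three pairs go into each vial at 25°C on day 0. After 24 hours, and again on days 3, 5 and 7, she submerges the vials three-quarters in a 37°C bath for 30 minutes and returns them to 25°C. She then removes the parents and counts adults through day 21.

She tests both her cross and wild type at several doses plus vehicle, with and without heat, using four vials per condition. The unheated vials matter because the hygromycin evidence rests on one cassette at one site, and a strongly expressed insertion may need no induction. Relative survival is adults on drug divided by adults on vehicle under the same heat treatment. She chooses the lowest dose that kills all wild type while leaving her cross near 50%, with every survivor a carrier by PCR.

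**Question 3. How does she turn this into a vial count?**

Carrier females per vial equal heated vehicle yield × 0.25 × the fraction of carriers surviving. If those inputs were 50 adults and 0.8, she would expect 10 per vial and need 10 vials, plus spares for missed virgins and infertile crosses. She should rear the assay generation without drug or heat, since their behavioural effects are not established.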